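A genome analyst naturally assumes that a gene listed once occurs once. Yet some methane-oxidising archaea carry two copies of the gene mcrA, and when one is cut short by the end of an assembled stretch of DNA, gene-finding software can skip the remnant. Only the other copy gets listed.

Protein analysts can be similarly misled. Antibodies that strongly stain a free subunit of HIV's envelope protein can, for unknown reasons, miss what is probably the uncut precursor containing it, so processing looks more complete than it is. The mechanisms differ, but each tool recognises its target in just one guise.

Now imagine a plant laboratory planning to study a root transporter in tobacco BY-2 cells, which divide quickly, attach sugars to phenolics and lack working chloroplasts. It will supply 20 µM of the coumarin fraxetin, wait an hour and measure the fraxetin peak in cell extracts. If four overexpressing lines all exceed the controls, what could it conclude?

Once again, a single guise is standing for the whole. The peak is the annotated gene or the stained subunit, while sugar-bearing fraxetin is the skipped remnant or the unseen precursor. Those cases suggest an undercount, but these cells can do something that no analogy would predict. An exporter can increase their free fraxetin while emptying much of the far larger conjugated store. How commonly this happens is unknown, but the laboratory could announce an importer that really exports, with all four lines in agreement.

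The peak alone therefore supports no direction. That must be inferred from parent and conjugates together, inside and outside the cells. The researchers should freeze cells and medium straight after filtering, quantify every form by mass spectrometry against suitable standards, and compare the summed moles with the dose. Given similar recovery, retaining a larger fraction than controls supports import, while retaining less, with more in the medium, supports export.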